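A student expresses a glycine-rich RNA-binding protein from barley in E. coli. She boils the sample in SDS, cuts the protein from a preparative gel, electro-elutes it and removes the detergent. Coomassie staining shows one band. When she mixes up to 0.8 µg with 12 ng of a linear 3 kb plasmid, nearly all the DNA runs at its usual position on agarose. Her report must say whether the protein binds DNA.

**1. Can she report that it binds poorly?**

Not yet. Bacterial RNA can survive her entire purification, unseen by Coomassie, and suppress DNA binding, probably by occupying the binding surface. Evidence for this is limited, so she must test whether removing RNA changes her result.

**2. Which experiment would tell her?**

She should split the stock and incubate it for 30 minutes at 37°C with either buffer or RNases A and T1, starting at 0.5 and 20 units per 500 ng protein. She then titrates both portions against her plasmid. Controls are DNA alone, each portion without probe, and DNA with every carried-over RNase dose, since RNase A can bind DNA. Binding means that free probe progressively disappears into a band absent from all controls.

**3. What if the shift remains faint?**

Digestion may have left RNA or precipitated the protein. She should confirm solubility, no RNA on a stained gel, and an A260/280 around 0.5–0.7 after removing digestion products. Failing that, she can try anion exchange or on-column 4–8 M urea washes with refolding, then repeat the titration.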